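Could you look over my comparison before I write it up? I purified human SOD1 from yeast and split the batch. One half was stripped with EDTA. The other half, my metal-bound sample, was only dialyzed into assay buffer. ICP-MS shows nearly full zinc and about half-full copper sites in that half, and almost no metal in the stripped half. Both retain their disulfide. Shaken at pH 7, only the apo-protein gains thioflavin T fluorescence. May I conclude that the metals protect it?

The first thing I check in such a comparison is how the metals got there. When copper is added back to purified apo-SOD1, it can oxidize free cysteines without spoiling metal content or activity, and the preparation may then resist aggregation for reasons other than binding. Your sample acquired its metals in the yeast and was only dialyzed afterward. There was no reconstitution to confound the result, so the ordinary reading holds.

Go ahead with the usual analysis. Confirm that the two halves were assayed at matching protein concentration, buffer composition and agitation. Subtract dye-only blanks, plot every replicate, and report the apo lag times with their spread. For wells that stayed flat, give the length of the incubation, since they might aggregate later. Check the endpoints by sedimentation or electron microscopy so that the conclusion does not rest on the dye alone.

You can then write that metals acquired in cells protected disulfide-intact SOD1 at pH 7 over the period tested. State the measured occupancies, because the copper sites are only partly filled.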